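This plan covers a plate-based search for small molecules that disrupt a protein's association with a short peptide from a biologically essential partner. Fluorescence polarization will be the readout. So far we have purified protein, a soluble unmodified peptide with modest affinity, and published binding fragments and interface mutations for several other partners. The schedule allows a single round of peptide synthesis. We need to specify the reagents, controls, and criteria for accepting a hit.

Most groups would begin by labeling the essential partner's peptide. That would stake our only synthesis on a conjugate that may be insoluble or stay mostly unbound, and compensating with more protein would make inhibitors seem weaker.

We will identify partners sharing the site from common key residues, interface mutations, and interchangeable motifs. The tightest binder likely to tolerate a dye will be labeled at its published length. The essential peptide will be ordered unlabeled, with a labeled version only as an optional extra unless no competitor exists.

After verifying tracer solubility and measuring Kd, we will set total protein to Kd + 0.5 × total tracer, giving half binding. The unlabeled essential peptide, titrated to about twenty times its expected inhibition constant, must lower polarization sigmoidally toward the free-tracer level. It will then serve as the positive control. We will revalidate these conditions in plates with DMSO and derive affinities from full competitive fits.

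Hits must also block the essential partner in a pull-down. They may inhibit both partners, and compounds selective for the essential one may escape detection.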